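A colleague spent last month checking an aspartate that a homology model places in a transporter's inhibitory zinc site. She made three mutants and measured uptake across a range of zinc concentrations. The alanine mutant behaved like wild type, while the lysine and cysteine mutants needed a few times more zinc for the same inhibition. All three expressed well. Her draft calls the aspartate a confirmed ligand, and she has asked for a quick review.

"Confirmed" would assign a contact that may not exist. Lysine can act from a distance, and cysteine can create a new zinc contact, so neither outweighs the silent alanine. The draft should say that the side chain is unnecessary for inhibition and its contact is doubtful. Some sites do survive losing a ligand, and results across labs are mixed, so she should check this one. Before assigning the residue, she should re-examine the model, mutate other candidates, and measure their distances to the metal in any available zinc-bound structure.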